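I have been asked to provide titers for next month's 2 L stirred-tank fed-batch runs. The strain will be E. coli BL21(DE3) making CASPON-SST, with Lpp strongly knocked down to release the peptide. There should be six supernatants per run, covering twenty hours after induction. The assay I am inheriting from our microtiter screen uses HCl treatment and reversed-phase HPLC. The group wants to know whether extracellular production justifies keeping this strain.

The move into reactors changes what I need. With this strain in a stirred tank, the acid and HPLC procedure often misses nearly all the released peptide, although it works in low-density microtiter cultures. I could end up condemning a good producer. A clean spike peak would only tell me the instrument works.

So I need gels from the first run. After pelleting cells, I will set aside supernatant without acid or filtration, heat it in SDS sample buffer, and load several dilutions alongside a purified CASPON-SST series on a 10–20% Tricine gel.

I should also arrange an age-matched knockdown culture without product induction. If it gives a strong band at the peptide's position, I must confirm my band's identity before quantifying.

After Coomassie staining, I will read only the intact band, within the linear range of the standards. Dividing its micrograms by the microliters of original supernatant loaded gives g/L.

Early, middle and late samples will also go through HPLC. Until those values match the gel, my recommendation on the strain will rest on the gel titers.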